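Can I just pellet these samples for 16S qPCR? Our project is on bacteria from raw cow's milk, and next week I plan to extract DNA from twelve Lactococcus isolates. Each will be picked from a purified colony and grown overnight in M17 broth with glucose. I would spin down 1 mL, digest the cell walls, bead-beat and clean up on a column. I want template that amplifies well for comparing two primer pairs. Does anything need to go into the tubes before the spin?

**Best answer:** No, you can spin them as they are.

You may have seen dairy protocols that add EDTA ahead of centrifugation. That step is for extracting from the milk itself, where casein micelles, held together by calcium, come down with the bacteria. EDTA binds the calcium and disperses them. In raw cow's milk taken through proteinase K/DNase host depletion, a large dose before the spin gives a 16S Ct nearly two cycles lower than a quick, small dose on the pellet.

Your isolates came from milk, but what goes into your centrifuge is a purified colony grown in M17. The protein in that broth is already digested into soluble peptones. It contains no casein micelles, so there are none for EDTA to disperse, whatever the dose or timing.

Pellet 1 mL of each overnight culture and remove the broth. Then do your enzyme digestion, bead-beating and column cleanup as planned, and run both primer pairs on the same twelve extracts.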